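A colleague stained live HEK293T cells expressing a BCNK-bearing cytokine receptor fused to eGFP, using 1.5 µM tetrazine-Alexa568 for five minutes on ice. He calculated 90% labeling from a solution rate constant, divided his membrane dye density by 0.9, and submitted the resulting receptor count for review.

The 90% was never measured on cells. There, a brief burst followed by slow labeling may tag only a fifth, making his count four- to fivefold low. Harsher staining yields diminishing gains and can harm cells. Laboratories differ, so he should check directly.

He should calibrate molecular brightness B for eGFP and BCNK-reacted dye by fluorescence correlation spectroscopy at his imaging settings. Within one membrane mask, each channel gives N = mean photon counts / (pixel dwell time × B). The ratio N(dye)/[N(eGFP)/0.8], which allows for dark eGFP, should replace his 0.9.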